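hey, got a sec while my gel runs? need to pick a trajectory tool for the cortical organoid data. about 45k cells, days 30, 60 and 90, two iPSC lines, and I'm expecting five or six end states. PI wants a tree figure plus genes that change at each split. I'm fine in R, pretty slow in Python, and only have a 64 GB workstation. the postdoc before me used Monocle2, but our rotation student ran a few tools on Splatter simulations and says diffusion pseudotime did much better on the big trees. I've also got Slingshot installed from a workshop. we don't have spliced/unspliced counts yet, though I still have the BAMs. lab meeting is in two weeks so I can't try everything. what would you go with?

I'd go with Slingshot, plus tradeSeq for the genes at each split. Both are in R, handle five or six end states, and should fit your workstation. Monocle2 is deprecated and struggles at 45k cells. Diffusion pseudotime is good for ordering but awkward for drawing a tree. I wouldn't choose it on the Splatter result alone, since big Splatter trees can fold back on themselves, which can hurt tree-fitting tools more and may say little about your organoids. Leave the BAMs for now, since you don't need velocity.

Spend the first week on the tree. Remove doublets, stressed glycolytic clusters and off-target cells, which Slingshot would otherwise force into lineages. That includes interneurons if their progenitors are missing. Use 2,000 to 3,000 variable genes and 30 PCs, and regress out cell cycle if it dominates. If the lines separate, run Harmony on line, but not on day, which carries your biology.

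Run Slingshot on the first 10 to 20 dimensions, keeping UMAP for display. Set start.clus to the radial glia enriched at day 30, end.clus to your marker-supported end states, and approx_points to 150. Run getLineages first because it's quick and shows whether the tree is sensible. Check that the main splits appear in each line separately and that day 90 cells generally fall later, allowing for persistent progenitors.

In week two, run fitGAM on raw counts with about six knots, a few thousand genes and 10,000 cells sampled across lineages, lines and days. Time 100 genes first, and use only a few workers to spare memory. Then use earlyDETest around each split, ranking by effect size and agreement between lines, because the p-values will be optimistic. The cluster tree plus a heatmap per split should give your PI the figure.

If the tree keeps changing with clustering, try Monocle3, which also allows disconnected groups. Be cautious about a deep versus upper layer fork, since those neurons arise largely in sequence and can look like a split.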